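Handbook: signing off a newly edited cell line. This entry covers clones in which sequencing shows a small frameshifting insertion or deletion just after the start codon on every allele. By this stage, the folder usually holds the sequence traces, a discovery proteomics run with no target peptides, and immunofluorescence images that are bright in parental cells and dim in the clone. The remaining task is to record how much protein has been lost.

1. Treat dim staining as possibly real. Translation may restart downstream, even beyond many out-of-frame ATGs, and proteomics can miss the product. Allow for up to roughly 10% of normal, a figure based on just one protein.
2. Delete the gene independently, checking the locus and transcript loss, because a blank must lack the protein.
3. Stain parent (W), clone (M) and deletion (N) together, since this comparison decides the matter. With unsaturated mean intensities, the fraction remaining is (M − N)/(W − N).
4. Record background only if clone and deletion match across replicates. Until then, write "strongly reduced expression".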